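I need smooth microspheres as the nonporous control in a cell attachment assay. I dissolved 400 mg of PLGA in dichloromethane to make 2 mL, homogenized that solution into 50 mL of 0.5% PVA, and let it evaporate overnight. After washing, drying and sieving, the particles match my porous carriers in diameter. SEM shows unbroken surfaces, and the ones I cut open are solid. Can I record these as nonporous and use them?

Yes, go ahead. Smoothness can signal a wrong oil volume when PVP has been added to create pores. Those blends need roughly 2–2.5% oil to water, a little above dichloromethane saturation, and lose most of their pores from 3% upward.

Your oil phase contains only PLGA and solvent. With no porogen to retain, your 4% ratio needs no adjustment, and solid spheres are the expected product. Record them as nonporous, seed them under the same conditions as your porous carriers, and count cells per particle as usual.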